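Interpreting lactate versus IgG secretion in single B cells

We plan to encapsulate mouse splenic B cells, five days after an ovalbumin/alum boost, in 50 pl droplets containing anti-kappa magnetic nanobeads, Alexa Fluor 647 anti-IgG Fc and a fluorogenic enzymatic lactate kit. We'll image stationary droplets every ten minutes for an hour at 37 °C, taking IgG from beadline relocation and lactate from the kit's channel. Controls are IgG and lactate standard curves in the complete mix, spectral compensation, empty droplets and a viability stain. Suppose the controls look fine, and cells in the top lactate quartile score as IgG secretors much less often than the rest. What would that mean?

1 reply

The tempting story is that glycolytic blasts divide while more oxidative plasma cells secrete. Activated non-secretors and IgM producers could certainly populate your top quartile. But most splenic B cells are small and resting, and a day-five plasmablast should generally release more lactate than they do. Finding secretors depleted from the top quarter is therefore odd enough to consider what happens inside the droplet.

In 50 pl, one femtomole is 20 µM. An active cell releasing a few tenths of a femtomole per minute reaches several hundred micromolar lactate within the hour. That is too little to acidify a properly buffered medium much or exhaust millimolar glucose, so self-poisoning by acid or starvation seems unlikely.

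Antibody accumulates too. A thousand molecules per second gives about 20 nM in ten minutes, so strong secretors could eventually saturate the beads and soak up the detection antibody. However, most should show a beadline in the early frames before it fades. Provided you score the whole time course and start promptly, that should lose only the extreme cells.

What survives is interference between the assays. Many fluorogenic lactate kits use lactate oxidase and peroxidase, generating one peroxide per lactate. That could mean hundreds of micromolar oxidant alongside tens of nanomolar detection antibody, an excess of thousands. Peroxidase and probe radicals can damage cyanine dyes such as Alexa Fluor 647, while peroxide could suppress secretion before a viability stain turns positive. Both would hit high-lactate droplets hardest. Separate standard curves miss this because the IgG standards contain no added lactate, and compensation corrects only spectral overlap.

I would read the result as suspected assay interference, more likely than not if your kit is oxidase-based, and withhold any metabolic trade-off claim. Check fixed IgG against rising lactate in cell-free droplets over the full hour, and compare secretor frequency with and without the kit. If neither changes, the biological interpretation becomes credible.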